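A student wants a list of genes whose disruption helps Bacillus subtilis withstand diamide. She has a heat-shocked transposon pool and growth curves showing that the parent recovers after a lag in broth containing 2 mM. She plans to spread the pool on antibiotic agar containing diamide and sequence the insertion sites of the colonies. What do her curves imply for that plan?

Thiols consume diamide, so in broth, lag ≈ concentration ÷ (cell density × clearance rate per cell). Recovery thus reflects collective clearance. A solitary cell on agar barely lowers its exposure, because diffusion replaces what it consumes. This likely but unproven model implies that colonies fail at much lower doses, leaving nothing to sequence.

She should first plate the pool under screening conditions at 0, 50, 100, 200, 300 and 400 µM, choosing the dose with discrete, satellite-free colonies at 40 hours. Expect roughly 200 µM; halving can allow satellites, and doubling can empty plates.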